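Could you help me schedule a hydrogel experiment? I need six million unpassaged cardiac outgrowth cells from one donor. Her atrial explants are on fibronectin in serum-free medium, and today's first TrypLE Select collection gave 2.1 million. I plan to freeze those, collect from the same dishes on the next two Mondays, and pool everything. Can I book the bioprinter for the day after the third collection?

The usual plan is to refeed and multiply the first yield by three, but TrypLE probably strips fibronectin that your medium may not replace. Emerging cells lose their grip, and later harvests can collapse.

Today, and after the next collection, rinse and cover the dishes and explants with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then refeed. Without this, count only on the 2.1 million in hand. Evidence is limited and recovery is uncertain, so confirm your booking after counting the second harvest.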